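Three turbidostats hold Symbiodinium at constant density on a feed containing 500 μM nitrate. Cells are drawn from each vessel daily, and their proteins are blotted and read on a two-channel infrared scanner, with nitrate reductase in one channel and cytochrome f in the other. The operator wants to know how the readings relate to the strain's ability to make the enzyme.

Start with the measured quantity, using background-corrected intensities:

R = signal near 110 kDa / cytochrome f signal near 32 kDa.

Within the scanner's linear range, R tracks the enzyme pool E, which obeys dE/dt = synthesis − degradation.

In a turbidostat those terms balance. Growth requires only that E supply enough nitrogen, and nothing requires E to exceed the detection limit. Daily samples can thus all be blank despite sound technique and ongoing assimilation. That a tiny pool suffices is plausible but untested.

To raise E, synthesis must outrun degradation, which happens when starved cells regain nitrate in the light. Therefore, withdraw cells from each vessel, keep them nitrogen-free for four days, and take a baseline. Add 500 μM nitrate under about 150 μmol photons/m²/s, keeping separate ammonium and nitrogen-free controls. Measure R at three and six hours, piloting these times for your strain. Extract immediately, because E collapses within hours of nitrate removal.

A reproducible rise demonstrates the capacity to make the protein. Since E includes inactive enzyme, assimilation needs activity or isotope measurements.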